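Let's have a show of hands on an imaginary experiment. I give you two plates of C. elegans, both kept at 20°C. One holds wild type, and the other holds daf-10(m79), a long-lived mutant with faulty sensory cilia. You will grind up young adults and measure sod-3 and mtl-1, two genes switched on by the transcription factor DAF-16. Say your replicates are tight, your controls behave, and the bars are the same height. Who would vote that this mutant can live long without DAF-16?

If your hand is up, you have just thrown away a real requirement. Those bars do stay level in young adult daf-10(m79) at this temperature, and the animals nevertheless lose most of their lifespan advantage without DAF-16. Why the two genes fail to rise is still an open question. More replicates would only give you the same bars with greater precision.

To ask whether a worm needs something, remove it. Cross in mu86, a null allele of daf-16, and turn your two plates into four: wild type, daf-10, daf-16 and the double mutant. Run their lifespans together. By what percentage does daf-10 outlive wild type? By what percentage does the double outlive daf-16 alone? When the second figure is smaller, the missing benefit needed DAF-16. Notice that I said needed, because increased activity is a separate claim.

And if someone offers you a better reporter gene, put it through those same four strains, and accept it only if its change shrinks without daf-16. For today's question, make the double mutant and vote on the survival curves.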